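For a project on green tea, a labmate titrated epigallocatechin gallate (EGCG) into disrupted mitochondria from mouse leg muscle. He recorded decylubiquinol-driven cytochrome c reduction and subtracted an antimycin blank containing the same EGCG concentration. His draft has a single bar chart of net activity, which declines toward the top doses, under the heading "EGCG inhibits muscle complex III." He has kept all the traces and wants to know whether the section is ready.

The heading goes beyond the chart. Each bar is the difference between two rates, and the reader cannot see which one changed.

Matching the blanks by dose was sensible, but it still assumes that the background is equally fast whether complex III is running or blocked. EGCG is redox-active. If it reacts with the substrates, it competes with the enzyme, and the blank may overstate the background in the working cuvette. Net activity can then drop with no slowing of the overall reaction.

I recommend these revisions, of which the first three matter most.

1. Return to the traces and tabulate, by preparation and dose, the initial total rate T, the antimycin rate B, and S = T − B. Subtract each preparation's vehicle values to obtain ΔT, ΔB and ΔS, and give confidence intervals across preparations.
2. Replace the bars with dose curves for T, B and S in the same absolute units.
3. Use ΔS = ΔT − ΔB to locate the loss. A lower T over a stable B supports the heading. A higher B under a steady T points to interference. A lower T with a higher B could reflect both. Do not call T steady if its interval allows a substantial fall.
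4. If B has increased, omit the mitochondria and mix EGCG with cytochrome c, with decylubiquinol, and with the two together. Finding nothing would still leave open a bypass that needs mitochondrial material.
5. Measure oxygen consumption before concluding anything about catalysis, because a side reaction could also be covering true inhibition.

Should the blank account for the decline, write: "Antimycin-sensitive activity fell because the insensitive rate rose. This suggests nonspecific electron transfer and does not establish inhibition." Should B prove stable and the enzyme-free controls show no EGCG effect, the original subtraction is adequate.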